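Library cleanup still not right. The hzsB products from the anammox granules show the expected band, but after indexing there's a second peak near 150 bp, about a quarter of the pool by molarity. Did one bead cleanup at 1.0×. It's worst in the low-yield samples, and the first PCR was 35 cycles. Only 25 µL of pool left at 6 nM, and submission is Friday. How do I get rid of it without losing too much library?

That peak is most likely indexed primer dimer, favoured by low template and 35 cycles. I'd do one more bead cleanup on the pool at 0.8×, which removes most 150 bp material while keeping a typical hzsB library of around 500 bp. It's worth doing, because short fragments cluster preferentially and could take well over a quarter of your reads.

- Bring the pool to 50 µL with 10 mM Tris, pH 8.5, so pipetting errors matter less, and add 40 µL of well-mixed, room temperature beads.
- Bind for 5 to 10 minutes, clear on the magnet, and save the supernatant until you've confirmed recovery.
- Wash twice with fresh 80% ethanol and dry for about 2 minutes, without letting the pellet crack.
- Elute in 17 µL of Tris for 5 minutes and collect 15 µL into a low-bind tube.

If your 6 nM includes the dimer, you have about 110 fmol of real library. Recovering 60 to 80% would give roughly 4 to 5 nM after elution. Check the facility's minimum volume and concentration first, as they can often accept less than they advertise.

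Then rerun the trace and quantify by Qubit or qPCR. Aim for dimer below about 1%, though many facilities tolerate a few percent. What you do next depends on the result:

- If the peak persists, repeat at 0.7× to 0.8×, provided you have enough left. Gel or Pippin selection separates more cleanly, but usually costs more material.
- If the pool is clean but too dilute, run 4 to 6 cycles with P5 and P7 primers and clean again. Amplifying before the dimer is gone would enrich it.
- If recovery fails, repool from leftover indexed products, or reindex the cleaned first PCR products, which takes about half a day.

The low-yield samples will end up underrepresented, since more of their measured DNA was dimer, so top them up with separately cleaned product if you can. Next time, clean at 0.8× before indexing and try 30 cycles with more template.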